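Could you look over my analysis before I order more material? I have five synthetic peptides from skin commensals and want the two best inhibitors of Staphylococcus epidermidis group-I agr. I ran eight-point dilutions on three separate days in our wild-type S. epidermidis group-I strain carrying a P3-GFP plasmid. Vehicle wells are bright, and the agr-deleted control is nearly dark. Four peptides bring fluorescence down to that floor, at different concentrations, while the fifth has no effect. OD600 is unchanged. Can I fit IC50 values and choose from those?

Yes, you can. The case that calls for extra work is a reporter built by transplanting AgrC and AgrA into Bacillus subtilis. In that host, some native inhibitors activate when given alone, and background AgrA activity can compress the range, so findings need confirming in the original species. Your receptor is already in S. epidermidis, responding to the strain's own signal, and your curves directly measure the inhibition you care about.

I would proceed as follows.

1. Subtract the medium blanks and divide fluorescence by OD600 to obtain F.
2. Calculate percent activity as 100 × (F_sample − F_deletion)/(F_vehicle − F_deletion), using controls from the same day.
3. Fit a four-parameter logistic curve to each active peptide for each day, and check that the data reach both plateaus.
4. Average the log IC50 values across days and report confidence intervals. Describe the fifth peptide as showing no inhibition up to your highest concentration.
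5. Order the two with the lowest IC50 values. If second and third place are indistinguishable, let solubility or cost decide.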